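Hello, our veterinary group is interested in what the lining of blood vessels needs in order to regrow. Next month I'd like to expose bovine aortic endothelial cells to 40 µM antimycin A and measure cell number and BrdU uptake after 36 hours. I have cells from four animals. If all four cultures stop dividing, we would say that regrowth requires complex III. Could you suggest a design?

Vary the antimycin A as well as the animal. In rat cardiomyoblasts at 50 µM, some lots stop proliferation and others barely hinder it. For your cells and dose the question is open, so don't assume lots are interchangeable. Four cultures treated from one vial could all agree because of that vial.

Buy several lots from different suppliers. Split each animal's cells among all of them, plus DMSO and a rotenone arrest control, and run everything together in one serum batch. Present counts and BrdU uptake for each lot separately before crediting complex III.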